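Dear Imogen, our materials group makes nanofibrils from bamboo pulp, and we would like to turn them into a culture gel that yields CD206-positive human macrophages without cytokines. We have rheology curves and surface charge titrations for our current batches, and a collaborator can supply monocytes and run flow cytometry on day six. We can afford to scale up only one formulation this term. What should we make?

Make phosphorylated fibrils, aiming for about 0.84 mmol/g phosphate. Charge and stiffness alone will mislead you: phosphate can turn most monocytes CD206-positive, whereas carboxylate gives about half that fraction and sulfate about a third of it. Start at 0.5% solids and barely dilute it. Mix one volume of 10× PBS into 19 of sterile gel, then one volume of concentrated cells into 20 of that mixture. The evidence is limited and comes from wood fibrils, so before scaling up, check your bamboo version against unstimulated and M-CSF/IL-4 controls from the same donors.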